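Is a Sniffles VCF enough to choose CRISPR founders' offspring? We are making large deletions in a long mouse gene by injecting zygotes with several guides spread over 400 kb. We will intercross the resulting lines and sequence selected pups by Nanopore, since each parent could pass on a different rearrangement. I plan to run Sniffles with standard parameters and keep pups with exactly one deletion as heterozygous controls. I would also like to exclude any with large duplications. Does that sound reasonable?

Your reads will come from both chromosomes, and a large rearrangement leaves two traces in them: split alignments at its junction and a change in depth along its length. Sniffles builds candidates from the alignments and then filters long ones on coverage, so a real event can be in the reads and absent from the VCF.

With Sniffles 2.2 at human PRKN, that filter can reject a deletion of about a quarter of a megabase while a smaller deletion on the other allele gets through. If your locus behaves similarly, a pup with no intact copy could end up among your controls. Large gains at human SNCA also go uncalled, probably owing to a weakness in the caller, and neither looser filtering nor NGMLR realignment retrieves them.

Here is what I would do:

1. Process a mouse sample with a known large rearrangement first, because settings that work at a human locus may not carry over to yours.
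2. Call each pup's alignment twice, once as planned and once with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This is the change that restores the lost PRKN deletion.
3. Some extra calls could be spurious, so keep only those supported by both depth and reads across the junction.
4. Plot binned depth over the gene and generous flanks, relative to diploid sequence. One lost copy gives about 0.5, one extra copy about 1.5, and two extra copies about 2. Where deletions on opposite alleles overlap, depth approaches zero.
5. Lay both call sets over the plot and examine each boundary in IGV. Do not let a hugely oversized call stand as the explanation for a smaller shift.
6. Send unmatched shifts for optical genome mapping. It finds large gains and can show whether two deletions are on opposite chromosomes, which MLPA cannot.

List any pup with just one default call as undetermined, and admit it to the control group only when the second run and the depth plot agree on a single deletion.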